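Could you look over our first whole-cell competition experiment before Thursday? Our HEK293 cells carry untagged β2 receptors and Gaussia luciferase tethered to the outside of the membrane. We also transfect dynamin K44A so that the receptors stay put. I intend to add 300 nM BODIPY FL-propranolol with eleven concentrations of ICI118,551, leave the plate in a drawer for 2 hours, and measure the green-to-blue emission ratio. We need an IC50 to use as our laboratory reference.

Put the plate on ice for those 2 hours. K44A blocks endocytosis, but receptors can still arrive at the surface, and your ratio responds to their density as well as to tracer occupancy. At room temperature, expect the low ICI118,551 doses to lift the signal before higher doses displace the tracer. A sigmoid cannot describe that shape. Receptor delivery is an untested explanation, but cold incubation does restore an ordinary curve for this pair.

1. Prepare the series in HEPES-buffered saline, with controls containing no tracer, tracer alone, and tracer plus saturating competitor.
2. After the cold incubation, add 5 µM native coelenterazine without washing. Measure 530/480 nm emission before the plate has time to warm.
3. Subtract the no-tracer ratio and set tracer alone to 100%.
4. Look for a repeatable overshoot at the dilute end. Never delete it or conceal it by fixing the upper plateau.
5. If the curve only declines, fit a one-site model. Expect an IC50 of roughly 10 nM.

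Binding is slower on ice, so adopt the value as your reference only if a longer incubation agrees, and record the temperature with it.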